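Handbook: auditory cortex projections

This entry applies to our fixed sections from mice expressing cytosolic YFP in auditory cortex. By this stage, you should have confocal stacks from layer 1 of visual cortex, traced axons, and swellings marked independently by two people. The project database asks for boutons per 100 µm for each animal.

1. Divide swelling count N by length L in micrometres, and label it raw varicosity density. Even scorers who agree perfectly will include non-synaptic bulges and overlook shaft synapses, because YFP shows only volume.
2. Do not copy another project's correction. Expect anything from a few to over a third of swellings to lack synapses. Outside results conflict, for reasons still untested, so check our own material.
3. If your claim depends on synapse numbers, match a subset of axons in volume electron microscopy. Register on labelled vessel branch points, since both methods show them.
4. Score the marked swellings for p, the fraction with synapses. Inspect the shafts for s, the fraction of presynaptic sites that the confocal count caught. Swellings alone cannot reveal what was missed.
5. Enter 100 × pN/(sL). Propagate uncertainty in p and s and resample axons, because all are sampled.
6. If you have no calibration, enter 100 × N/L, flagged as raw, with a sensitivity range for stated values of p and s. We cannot rely on the errors balancing.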